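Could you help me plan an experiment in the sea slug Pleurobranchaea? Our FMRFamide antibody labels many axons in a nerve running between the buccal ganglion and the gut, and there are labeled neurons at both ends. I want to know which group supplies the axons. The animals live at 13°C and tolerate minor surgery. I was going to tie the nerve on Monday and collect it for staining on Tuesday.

The usual plan is to look for peptide piled against the knot the next day, but that pileup may never appear. In the Aplysia esophageal nerve near 15°C, the useful signal is fading on the side cut off from the cell bodies, and it takes three days. It probably reflects degeneration, which transport speed cannot predict.

That timing rests on thin evidence from another species, so establish your own.

1. Tie one nerve tightly enough to sever its axons, leaving its partner untouched.
2. Make Thursday, at 72 hours, your starting collection. Fix other animals later, perhaps on days five and seven.
3. Stain both nerves together and compare each segment with the matching length of untied nerve. A comparison across the knot alone cannot separate loss from gain.
4. Read fading on the ganglion side as mostly peripheral cell bodies, and fading on the gut side as mostly central ones.

An unchanged nerve settles nothing. Once you have a candidate source, confirm it by combining a biocytin backfill with your antibody.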